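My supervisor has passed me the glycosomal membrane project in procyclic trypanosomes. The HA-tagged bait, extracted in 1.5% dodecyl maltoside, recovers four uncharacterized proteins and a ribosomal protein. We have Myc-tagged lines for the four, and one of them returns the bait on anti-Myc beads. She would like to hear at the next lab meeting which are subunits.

Three blank reverse IPs don't shorten my list, as genuine members can behave that way. Nor can I trust the forward list wholesale, with a likely ribosomal bystander on it.

The deciding experiment will be a native gel of mildly solubilized crude membranes, blotted for HA and Myc. Parental cells go on both blots. In procyclics, anti-HA can light up something near 720 kDa without any tag, and I could easily mistake that for our complex.

Assuming the bait complex holds together, repeatable co-migration plus a specific IP in either direction will count as membership. Co-migration by itself stays provisional.

That 1.5% bothers me. It might remove a subunit and still leave a crisp bait band. For anything missing, I'll step down through 0.5%, 0.15% and 0.05%, following both tags. Retagging, exclusion and the label "associated" all wait for that result.

Labs disagree about where such losses begin, and these patterns may not hold for glycosomes. I'll check with independent preparations and bring the whole series to the meeting.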